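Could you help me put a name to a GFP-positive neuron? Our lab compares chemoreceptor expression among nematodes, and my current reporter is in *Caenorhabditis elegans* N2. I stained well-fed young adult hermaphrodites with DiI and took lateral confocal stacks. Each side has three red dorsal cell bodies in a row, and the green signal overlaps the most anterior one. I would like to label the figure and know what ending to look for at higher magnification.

Your cell is ASK, and you can use the standard atlas directly.

Reading names off this row becomes risky when the map is carried to another species or to a stage with different uptake. In *Pristionchus pacificus*, for example, a similar trio is most likely ADF, ASK, ADL, so its front cell has two cilia on a bulbous base and the row needs anchoring on ADL's axon. Your animals are adult N2 *C. elegans*, for which the map is well established, so that concern does not apply.

Orient each stack using the nose and pharynx, then label the dorsal cells ASK, ADL and ASI from anterior to posterior. Confirm the overlap in individual optical sections, since a projection can superimpose neighbors. Include an unstained reporter animal and a stained animal without the reporter as your usual bleed-through controls.

For the close-up, follow the green dendrite to the nose and look for one simple cilium in the amphid channel. You do not need extra axon tracing or a second dye before labeling the figure.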